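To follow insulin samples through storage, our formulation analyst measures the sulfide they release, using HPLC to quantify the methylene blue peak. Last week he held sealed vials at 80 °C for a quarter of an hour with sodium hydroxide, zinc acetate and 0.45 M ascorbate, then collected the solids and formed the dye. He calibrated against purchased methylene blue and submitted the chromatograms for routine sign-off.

The sample preparation needs repeating, chiefly because of the ascorbate. Hot alkali frees sulfide from protein unaided, and this additive can remove much of the yield. A column measures only the dye that reaches it, so neither clean peaks nor a dye calibration would expose the loss. The effect is known for albumin and its cause is unresolved, so he can keep a few ascorbate vials to gauge it for insulin.

The working vials should hold just protein, 0.12 M SDS, roughly 40 mm zinc acetate and 0.2 M trisodium phosphate, which repeats better than hydroxide. Potassium phosphate is unsuitable because it precipitates SDS. He was right to add zinc at the start, since adding it after heating forfeits about four fifths of the signal. He should also lengthen the incubation, trying an hour at 80 °C and checking that further heating adds nothing.

Sulfide standards should pass through the whole preparation. He can expect about one sulfide per insulin disulfide and should label the result alkali-labile sulfur.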